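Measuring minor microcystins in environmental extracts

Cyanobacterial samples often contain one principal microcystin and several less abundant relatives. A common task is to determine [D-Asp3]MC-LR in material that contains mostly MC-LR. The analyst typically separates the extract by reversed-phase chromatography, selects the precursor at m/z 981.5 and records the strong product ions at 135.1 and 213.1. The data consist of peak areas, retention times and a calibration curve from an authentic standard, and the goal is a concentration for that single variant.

A fragment distinguishes isomers only if its mass depends on where they differ. The two strong ions fail this test for dmAdda variants, which lack an Adda backbone methyl and can accompany MC-LR. Some coelute with [D-Asp3]MC-LR on C18, adding to its area while leaving the usual identity criteria satisfied.

Use 981.5 → 539.3 for quantitation and 375.2 for qualification. Among the known isomers considered here, only [D-Asp3]MC-LR yields both. In dmAdda variants these fragments shift by 14 Da to 553.3 and 361.2, so acquire those as well, along with 585.3, and look for coincident peaks. Make sure that [Dha7]MC-LR, which runs with MC-LR and also yields 539.3, is resolved from the analyte.

The selective ions are less intense and need their own quantitation limits. How much interference to expect is poorly known, so validate the method in real extracts. Concentrations from 539.3 and 375.2 should match, whereas a larger value from 135.1 points to additional isomers and represents their sum. The bias matters little when [D-Asp3]MC-LR is abundant or only a total is required.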